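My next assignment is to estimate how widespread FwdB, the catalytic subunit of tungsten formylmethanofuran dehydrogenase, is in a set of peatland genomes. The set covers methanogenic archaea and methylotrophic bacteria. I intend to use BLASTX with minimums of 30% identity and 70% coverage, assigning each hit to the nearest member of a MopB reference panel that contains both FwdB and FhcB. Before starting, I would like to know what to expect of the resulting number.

The raw number could be too high. In this sort of prokaryotic genome search, apparent FhcB, a relative without the metal cofactor, can be labeled FwdB even when cofactor-less relatives are on the panel. Apparent NuoG can likewise pass as cytoplasmic formate dehydrogenase. There is little evidence on either error and no established rate, so I cannot predict the excess or subtract a standard allowance. Methylotrophs can carry FhcB, which makes the question relevant to my set.

What I need is the residue that binds the metal, which in FwdB is cysteine or selenocysteine. No similarity score guarantees it. Above all, then, I must examine the convincing hits as well as the marginal ones.

First I will search the DNA, apply my two filters, and translate what remains. That keeps me independent of annotations that mistake selenocysteine for the end of a protein. Next I will align all the translations with references and find the FwdB ligand position. I will put aside sequences with missing stretches between the N-terminal iron-sulfur cluster, where the family has one, and that position. Then I will script a tally of the two acceptable residues, entering an in-frame UGA as candidate selenocysteine.

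The tally decides what follows. If failures are rare, I will drop them and report the others. If they are common, I will read the gene neighborhoods of a few dozen. A failure beside the enzyme's partner genes or selenocysteine machinery deserves a fresh translation and alignment before I rule it out. A failure beside fhc genes gets excluded. In that case my first attempt at a fix will be a broader panel with more FhcB diversity, followed by another tally to see whether it helped.

I will quote no FwdB prevalence until every hit contributing to it has passed the ligand check.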